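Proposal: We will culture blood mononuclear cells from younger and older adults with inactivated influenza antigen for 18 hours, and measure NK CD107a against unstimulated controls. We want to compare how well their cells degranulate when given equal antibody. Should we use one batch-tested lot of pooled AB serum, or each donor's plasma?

Review: A shared supplement can drive a response and so conceal a difference. Pooled anti-influenza IgG supports CD107a and CD25, which may therefore barely move after vaccination. Studying vaccine effects calls for paired plasma on the same cells for antibody, and IFN-γ in intact and IgG-depleted serum for cellular changes.

That difficulty arises, however, when the supplement fixes something you need to see vary. Your question specifies equal antibody, which the pool provides. Individual plasma would mix differences in antibody with differences in cells.

Reports from other labs are mixed, so look for antigen-induced CD107a in your ordinary batch test. Then use that one pooled lot at 10% for everyone, with its IgG left in.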